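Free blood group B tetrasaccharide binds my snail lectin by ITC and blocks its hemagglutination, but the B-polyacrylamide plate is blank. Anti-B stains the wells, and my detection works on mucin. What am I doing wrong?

Probably nothing. My first suspicion is that the plate carries a different glycan. B-polyacrylamide is often made with the B trisaccharide, which satisfies anti-B but lacks the fourth sugar that your lectin may need. Check the product sheet, including the chain type if it is a tetrasaccharide, and order the exact match if they differ.

If they match, presentation is next. Anti-B staining shows that the glycan is there, but a short spacer or crowded polymer can obstruct a deep binding site, and coupling removes the free reducing end. A glycan can be blank on one carrier and bind on another, so coat the tetrasaccharide as a human serum albumin conjugate beside the polymer, at about 10 µg/ml with each bare carrier as a control. You could also try a longer spacer, or capture a biotinylated version on streptavidin. Alternatively, binding may be too weak to survive washing, particularly if your ITC Kd is in the high micromolar range. Titrate lectin up to 50 µg/ml, precomplex it with the detection reagent, incubate at 4°C as well as your usual temperature, and wash briefly in cold buffer. Use your ITC buffer, including any calcium.

The quickest way to separate these is hemagglutination inhibition, comparing free B trisaccharide, your tetrasaccharide and the soluble polymer at matched sugar concentrations. If only the tetrasaccharide works, the fourth residue probably matters. If both free sugars work but the polymer doesn't, suspect the linker or presentation. If the polymer inhibits, the problem lies in coating or washing.

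Should the plate remain blank, your ITC and inhibition data still establish binding, and boiled group B secretor saliva is a useful alternative coating.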